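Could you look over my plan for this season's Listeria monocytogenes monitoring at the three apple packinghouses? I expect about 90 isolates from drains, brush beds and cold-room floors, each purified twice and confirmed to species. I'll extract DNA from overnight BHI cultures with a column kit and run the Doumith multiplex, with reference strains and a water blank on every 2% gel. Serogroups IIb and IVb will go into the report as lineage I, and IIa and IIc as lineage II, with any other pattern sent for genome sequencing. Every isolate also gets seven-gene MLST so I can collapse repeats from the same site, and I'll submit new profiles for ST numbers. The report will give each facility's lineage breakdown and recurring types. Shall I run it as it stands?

Let's work through where a wrong entry could get into the report. Mixed cultures or other Listeria species could confuse the bands, but we have purified twice and confirmed the species. Column DNA from BHI cultures is suitable, a 2% gel resolves the Doumith products, and the reference strains and blank cover failed reactions and reagent contamination. The bench work looks sound.

Next we have the step from serogroup to lineage. The mapping holds for most isolates, but the multiplex detects a few serotype-associated genes, which do not always follow ancestry. Does sequencing the unusual patterns protect us? It catches isolates with only the prs band or an unexpected combination. It cannot catch an unusual isolate with an ordinary pattern, and serotype 4b occurs in lineage III as well as lineage I. Some lineage III strains can give a standard IVb pattern, so we would call them lineage I with every control looking perfect. We cannot say that your packinghouses harbour any, but fruit and bins bring in orchard material, so we cannot assume only the familiar food-processing clones. With about 30 isolates per facility on average, and fewer after collapsing repeats, a few errors could noticeably change a breakdown.

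Do we need more genome sequencing, then? No, because we already have seven housekeeping sequences for every isolate, and those separate the lineages well. The plan simply uses them only for identifying repeats. Even a new profile can be placed against references of known lineage before its ST number arrives.

Finally, a shared ST does not prove that one strain has persisted at a site. Since the report claims only recurring types, that resolution is adequate.

We should run the laboratory work as written, but assign lineage from the MLST sequences, compared with references from all four lineages, and report the Doumith result as serogroup only. I expect the two to agree for most isolates, and I am confident that MLST is the one to trust where they differ.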